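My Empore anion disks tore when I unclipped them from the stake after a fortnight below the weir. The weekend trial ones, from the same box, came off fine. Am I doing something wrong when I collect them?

Your collection technique is probably fine. Empore anion disks are soft, and left bare in fast water they can start weakening after about a week, until any handling tears them. The weekend ones simply had less time to wear.

For the next run, I'd make these changes:

1. Put each disk in a rigid holder, such as a Chemcatcher body, with a solid back and a retaining ring. Fasten that to the stake so no clip pulls on the disk.

2. Cover the face with a prewetted 0.2 µm polyethersulfone membrane, without trapping air, to keep off grit and biofilm. A holder alone may not save the disk. The membrane slows uptake, so you'll need sampling rates for covered disks. Check that uptake stays linear for the full fortnight, as some compounds get halfway to equilibrium in about a week.

3. Move downstream into smoother flow if you can, keeping clear of the bed.

4. Bring the whole holder back cool in a clean bag, and open it at the bench using flat forceps.

The torn disks should show which change matters most. Splits starting at the clip suggest flexing, a thin or pitted face suggests scouring, and slime indicates fouling. Any that lost material will give only rough results, since analyte went with it.

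If you can't get holders in time, sandwich the disks between stainless steel mesh and keep deployments to three or four days, close to what you know they survive.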